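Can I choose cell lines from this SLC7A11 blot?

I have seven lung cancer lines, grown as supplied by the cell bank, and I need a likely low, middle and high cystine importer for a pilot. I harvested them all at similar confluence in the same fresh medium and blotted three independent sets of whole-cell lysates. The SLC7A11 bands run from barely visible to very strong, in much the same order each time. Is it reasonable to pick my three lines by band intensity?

Best answer: Your lines are as the bank supplied them, so all the SLC7A11 on that blot comes from their own genes. Among unmodified cancer lines, abundance broadly tracks cystine uptake, and you can go ahead and choose by band.

The reading becomes unreliable when someone adds SLC7A11 to a low-expressing line and compares it with a natural expresser. The added protein tends to give less uptake for the same band, probably because it must compete with other transporters for SLC3A2, the partner it needs to reach the surface. Nothing in your panel carries added SLC7A11, so ordinary densitometry will do.

1. Confirm that you are measuring the right band, using the antibody's knockout or knockdown validation.
2. Use unsaturated exposures. A short dilution series of your strongest lysate will show whether the signal is in the linear range.
3. Subtract local background from each band, then divide by that lane's total protein stain to correct for loading.
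4. Divide each value by that of one clearly detectable line on the same membrane. Use the same line for all three blots so that they share a scale.
5. Average the three values for each line and rank the averages, keeping the spread in view.
6. Take one line from the bottom, one from the middle and one from the top. Prefer lines whose replicate values do not overlap, since the relationship with uptake is too loose to separate close neighbours.
7. Grow the cells for the pilot in the medium and at the density you used for the blots. Oxidative stress and changes in intracellular glutamate can shift uptake.

Describe your choices as low, intermediate and high SLC7A11 expressers, and expect their uptake to fall broadly in that order. A band twice as strong need not mean exactly twice the transport, but a rough ranking is all your pilot requires.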